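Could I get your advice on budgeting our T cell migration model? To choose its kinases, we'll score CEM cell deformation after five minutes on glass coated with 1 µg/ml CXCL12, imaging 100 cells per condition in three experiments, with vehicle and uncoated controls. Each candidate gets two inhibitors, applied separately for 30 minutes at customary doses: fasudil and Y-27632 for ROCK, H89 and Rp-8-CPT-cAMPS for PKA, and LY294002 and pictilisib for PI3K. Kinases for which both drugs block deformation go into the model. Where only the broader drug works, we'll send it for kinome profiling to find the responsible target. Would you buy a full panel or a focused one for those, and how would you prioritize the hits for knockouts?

The discordant result you are most likely to get may already be explained by your own candidate list. At the customary 10 µM or so, H89 inhibits ROCK as well as PKA. If fasudil and Y-27632 both block deformation, which is plausible for a shape change driven by myosin, H89 will probably block it too, while Rp-8-CPT-cAMPS may do nothing. That would look like evidence for an unidentified kinase, and you would risk paying for a panel to rediscover ROCK.

The same pattern could arise if PKA really matters but the cAMP analogue enters too slowly or competes too weakly in 30 minutes. Profiling H89 cannot distinguish these explanations, since either panel would list both PKA and ROCK without showing which was inhibited in your cells. Ranking hits by biochemical potency could then send you into unnecessary knockouts.

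The other pairs worry me less. Fasudil and Y-27632 should agree, and although they share targets such as PKN2, ROCK is a reasonable working assignment. Pictilisib is potent and enters cells readily, so an effect of LY294002 alone would argue against class I PI3K, though its cause need not be a kinase at all. Your vehicle and uncoated controls cover solvent effects and deformation on bare glass, and the sampling should reveal a substantial block.

I would buy neither panel now. If a pair disagrees, spend a little on blots from CXCL12-stimulated cells at your exact doses and timing, reading phospho-MYPT1 for ROCK, phospho-Akt for PI3K and, in forskolin-treated samples, phospho-VASP Ser157 for PKA. If H89 lowers phospho-MYPT1 as far as an effective dose of Y-27632 does, ROCK is sufficient to explain it, and ROCK1 and ROCK2 lead any knockout list. If the selective drug missed its target, that candidate remains unresolved. Release money for a full panel only for an effect that survives both explanations.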